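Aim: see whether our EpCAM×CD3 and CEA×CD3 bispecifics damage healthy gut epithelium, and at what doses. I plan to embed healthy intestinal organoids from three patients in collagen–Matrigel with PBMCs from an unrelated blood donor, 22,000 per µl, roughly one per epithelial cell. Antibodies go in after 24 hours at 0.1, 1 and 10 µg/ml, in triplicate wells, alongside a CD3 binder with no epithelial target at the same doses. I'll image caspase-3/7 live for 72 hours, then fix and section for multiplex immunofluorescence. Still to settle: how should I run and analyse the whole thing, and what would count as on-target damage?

Let's first ask what else could kill these organoids. The PBMCs are unrelated, so some T cells will recognise foreign HLA. But only a few percent are typically alloreactive, many need priming and expansion, and epithelium supplies little costimulation. Our culture lasts four days, whereas a bispecific can recruit T cells of any specificity within hours. To mislead us, alloreactivity would need to supply a substantial share of the killing, which is unlikely in this window. The non-targeting CD3 binder has the same mismatch and will reveal that background. Some synergy could shift potency, but should not make a harmless antibody look strongly toxic.

We also need to ask where the caspase signal comes from. Dying PBMCs and cells normally shed into the lumen could swamp a weak response in whole-well measurements. We can handle that by segmenting the epithelial wall and confirming cell identity in sections.

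So we can run the design as planned, adding no-antibody co-cultures, organoids with antibody but no PBMCs, and a staurosporine positive control. We image before dosing and every few hours at fixed settings, normalise caspase signal to epithelial area, and subtract baseline. We then compare each well's area under the time curve with the dose-matched control, showing each patient separately. In sections we stain for cytokeratin, cleaved caspase-3, CD3, CD8, granzyme B and both targets, and score epithelial loss, since destroyed organoids can stop fluorescing.

We call damage on-target when epithelial apoptosis exceeds the matched CD3 control, requires PBMCs, and accompanies T-cell infiltration and activation in target-positive organoids. EpCAM will probably act faster and at lower doses because it is abundant and basolateral, whereas CEA is mainly apical and more variable. We report the lowest damaging concentration tested, titrating downward if 0.1 µg/ml already kills, and treat it as an in vitro hazard measure rather than a clinical dose limit.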